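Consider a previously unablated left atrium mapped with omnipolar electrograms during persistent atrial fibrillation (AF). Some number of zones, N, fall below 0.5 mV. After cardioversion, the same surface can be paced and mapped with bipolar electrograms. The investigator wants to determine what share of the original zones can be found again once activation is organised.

A zone can read low in AF for three reasons. Its tissue may give small signals even at slow rates, it may do so only at fast rates, or the reading may depend on disorganised activation or measurement error. Call these counts F (fixed), R (functional) and U (unconfirmed), so N = F + R + U.

Pacing at 600 ms removes both speed and disorder, revealing only F. The missing zones total R + U, and nothing in that map separates them. Calling them artefact assumes R is zero, whereas R tends to make up most of that remainder.

Pacing at 250 ms restores speed while activation stays organised. Missing zones that return give R, and those normal at both rates give U. The reproduced share is therefore (F + R) / N, counting only zones assessed at both rates.

To isolate rate, hold the catheter, settings, pacing site, density and threshold constant, require 1:1 capture, and pair points within 3 mm. Nothing in this argument establishes fibrosis or a benefit from ablation.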